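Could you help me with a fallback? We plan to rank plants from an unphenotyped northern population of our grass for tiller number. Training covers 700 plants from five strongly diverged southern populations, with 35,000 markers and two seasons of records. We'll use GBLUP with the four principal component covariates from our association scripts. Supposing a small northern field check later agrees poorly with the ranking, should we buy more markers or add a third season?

Both purchases would feed a model that carries fixed ancestry adjustments beyond the material they were estimated in. Marker effects in GBLUP are pulled toward zero when evidence is weak, but fixed coefficients have no such restraint. An axis that hardly varies in training can acquire a large, accidental slope, which probably explains the occasional collapse when a new group varies along it.

Your northern plants could be that group. Their scores on one component would then swamp useful marker information, and you might spend a year improving data that were already adequate.

I'd first try refitting, which is nearly free. For a population outside training, fixed components often change little but sometimes wipe out much of the within-population accuracy. Swapping them for a population factor is no cure, as that tends to bring smaller but more frequent losses. The record across laboratories is uneven, so treat this as a diagnosis to confirm.

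Correct tiller counts for season and block without erasing population differences. Build one relationship matrix for north and south, leave the intercept as the sole fixed effect, and rank on the predicted genetic values. To compare this with your version, train on four southern populations and score within the fifth, rotating through all five. Don't use random folds, where the two can look identical. You can do this before planting the northern check, and should retain the covariates only if they help consistently, with no bad loss in any population.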